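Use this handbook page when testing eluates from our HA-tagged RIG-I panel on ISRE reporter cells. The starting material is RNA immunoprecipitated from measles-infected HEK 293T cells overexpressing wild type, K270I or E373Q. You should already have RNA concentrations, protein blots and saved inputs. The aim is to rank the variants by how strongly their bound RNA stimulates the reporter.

1. Plan for E373Q RNA to rank last, near background. Dividing wild-type activity by the extra yield overpredicts its signal, because a sensor unable to hydrolyze ATP apparently fills with host RNA and misses viral RNA. Expect RNA from the ATP-binding mutant K270I to resemble wild type.
2. Run irrelevant-protein and RNA-binding-mutant pulldowns from infected cells, since a faint response is uninterpretable without a measured floor.
3. Transfect 250 ng per well in 24-well plates, and titrate wild-type RNA alongside. This curve converts background-subtracted readings into relative activity per mass, A.
4. Multiply A by Y, the RNA yield per recovered protein relative to wild type. Simple dilution gives about one, whereas loss of stimulatory RNA gives much less. Quote an upper bound for readings at the floor.
5. Test the explanation, because competition has not been shown directly. Look for 28S enrichment over input, measure viral RNA in inputs and eluates to separate poor capture from reduced infection, and mix eluates to detect inhibition.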